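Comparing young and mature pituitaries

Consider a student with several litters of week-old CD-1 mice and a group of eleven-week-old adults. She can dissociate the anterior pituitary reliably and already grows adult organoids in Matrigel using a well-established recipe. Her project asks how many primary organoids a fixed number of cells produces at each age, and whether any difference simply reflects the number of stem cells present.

The natural choice is to give both groups the proven adult recipe. Identical treatment, however, can affect two populations unequally. This heavily supplemented medium inhibits neonatal outgrowth and pulls the comparison toward a tie. Young stem cells may already make enough of some supplements themselves, although that explanation is unproven.

A better design has four conditions, with each age grown in both full and minimal medium. The minimal version consists of the usual base plus only RSPO1, EGF, a p38 inhibitor and cholera toxin. The student should divide at least three independent preparations per age between them, seed 10,000 cells per dome, and score all primary cultures together.

Her principal comparison is in minimal medium, where neonatal yield can rise more than tenfold with little change in adults. Because the evidence is slim, she should inspect both responses and test the interaction between age and medium, respecting the pairing.

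Finally, she should stain the starting cells for SOX2 and divide organoid counts by the number of SOX2-positive cells seeded. This separates stem cell abundance from output per stem cell.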